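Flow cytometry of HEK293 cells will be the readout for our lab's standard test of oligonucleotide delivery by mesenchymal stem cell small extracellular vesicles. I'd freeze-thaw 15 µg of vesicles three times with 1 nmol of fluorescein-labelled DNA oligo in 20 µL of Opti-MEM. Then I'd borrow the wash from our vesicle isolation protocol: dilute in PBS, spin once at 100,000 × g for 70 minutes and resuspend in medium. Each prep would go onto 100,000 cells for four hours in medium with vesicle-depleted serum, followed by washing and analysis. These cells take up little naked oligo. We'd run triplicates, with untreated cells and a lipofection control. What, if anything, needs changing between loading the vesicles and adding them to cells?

For this test to work, enough loaded vesicles must reach the cells, and their signal must be distinguishable from that of oligo arriving by other routes.

How much cargo is there? If 15 µg is around 10¹⁰ vesicles of 100 nm diameter, their combined volume is about 5 nL. Equilibration with 50 µM oligo would enclose only about 0.25 pmol, apart from any surface binding. That could be detectable across 100,000 cells, but I have little to spare.

The wash comes from an isolation protocol, which doesn't establish that it recovers just 15 µg. I would expect an invisible pellet, with substantial and variable losses to tube walls, aspiration and incomplete resuspension. Pelleting could also aggregate vesicles already stressed by freezing. A weak result would then look like poor delivery, and neither untreated cells nor lipofection would expose the loss.

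What does the spin buy me? It removes free oligo, but these cells take up little of that, and I wash them before analysis. The remaining concern is dose, since 1 nmol in, say, 0.5 mL is 2 µM, and even slight uptake could matter. Freezing also concentrates the calcium and phosphate in Opti-MEM, which might create DNA-bearing precipitates that cells do take up. Spinning would probably collect those with the vesicles, so it offers no protection there. A vesicle-free sample would measure both backgrounds without sacrificing any vesicles.

I would therefore drop the ultracentrifugation and dilute each loading mixture directly into the medium with vesicle-depleted serum. Alongside it, I would run 1 nmol of oligo freeze-thawed identically in Opti-MEM without vesicles, and count only fluorescence above that control as vesicle-dependent association or uptake.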